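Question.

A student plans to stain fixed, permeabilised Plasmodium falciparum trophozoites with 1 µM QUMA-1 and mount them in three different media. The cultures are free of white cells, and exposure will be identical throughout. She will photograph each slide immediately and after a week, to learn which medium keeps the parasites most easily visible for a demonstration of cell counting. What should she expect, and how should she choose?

Model answer. Fluorescent white cells could confuse the scoring, but these cultures have none.

The dye is being used outside human cells, where its RNA selectivity was shown, and a relocated marker may label extra targets. In mouse colon, for example, standard dendritic cell markers also capture macrophages. Indeed, much QUMA-1 signal in fixed parasites is nuclear and DNase-sensitive, so assigning it all to RNA, without nuclease controls, overstates RNA quadruplexes.

That error needs a claim about which molecule is glowing, and she makes none. Dye on DNA makes a parasite visible just as dye on RNA does. She should expect staining throughout the parasites, possibly fading by different amounts in the three media. She can compare whole-parasite brightness against background as planned, and choose the medium with the best contrast after a week.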